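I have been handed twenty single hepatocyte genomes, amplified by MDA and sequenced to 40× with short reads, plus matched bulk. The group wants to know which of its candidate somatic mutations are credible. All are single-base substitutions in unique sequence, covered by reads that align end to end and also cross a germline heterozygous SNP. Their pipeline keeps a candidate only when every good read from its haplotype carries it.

Is that rule too severe? It would be for deletions, where junction reads get mismapped or badly clipped and pass for reference. There I would forgive one such read and offset the added artifacts with a fitted support cutoff for each cell.

These are substitutions in fully aligned reads, though. There is no junction to hide, and each read shows the base directly. A confident reference base on the mutant haplotype really does count against the candidate. I will keep perfect linkage and run the pipeline with its usual quality and support filters.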